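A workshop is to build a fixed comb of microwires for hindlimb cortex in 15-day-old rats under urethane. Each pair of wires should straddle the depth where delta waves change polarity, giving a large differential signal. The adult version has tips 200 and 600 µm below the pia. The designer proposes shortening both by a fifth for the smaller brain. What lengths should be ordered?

Each pair measures V(lower) − V(upper). With tips on opposite sides of the reversal, the voltages have opposite signs and their magnitudes add. On the same side, they partly cancel. The design therefore requires upper depth < reversal depth < lower depth.

Synaptic currents set that middle term. Excitation in the upper and middle layers keeps it near 400 µm in adults. It contributes little to delta waves at day 15, when middle-layer pathways seem still to be immature, and the reversal sits around 750–900 µm. Both adult tips would be too shallow, and shortening them to 160 and 480 µm moves them further away.

To obtain the term directly, record from two or three day-15 rats under matching anaesthesia, using a cortex-spanning linear probe against a neck wire. Locate the delta sign change relative to the pia, and establish its layer from a dye track, corrected for shrinkage. Subtract candidate channel pairs, spacing them widely enough to bracket the gradual transition.

Order the comb with the two depths that give a large, opposite-signed pair in every pilot animal.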